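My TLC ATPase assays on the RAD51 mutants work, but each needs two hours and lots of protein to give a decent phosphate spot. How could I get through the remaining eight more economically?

Assuming you use radiolabeled ATP, I'd lower the cold ATP and shrink the reactions. TLC measures the fraction hydrolyzed, so excess cold ATP works against you. At a typical 0.2 per minute, 1 µM RAD51 converts only about 2% of 1 mM ATP in two hours, but roughly 10% of 50 µM ATP in 30 minutes.

Try 10 µL reactions with 1 µM protein, 50 µM ATP, ssDNA at 3 µM nucleotides and your usual tracer concentration. That costs under 0.4 µg each. Stay near three nucleotides per RAD51, because excess long ssDNA can slow the wild-type human protein, costing you signal and hiding mutant defects. Avoid going much lower in protein, since filament assembly can become limiting. Quench 2 µL into EDTA at 0, 10, 20 and 40 minutes, and fit the points below about 20% conversion.

Pilot this with wild type and one mutant you've already measured. Then run all eight together with staggered starts, alongside wild type and a no-protein blank. Faint spots can simply get an overnight exposure, provided the blank is clean.

The catch is that mutants with weakened ATP binding will look worse at 50 µM, so retest any slow ones under your original conditions before comparing them with the earlier set.

If you already use low ATP, or need it saturating throughout, switch to malachite green in a 384-well plate. It takes a microgram or two per time course, and all eight fit into an afternoon.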